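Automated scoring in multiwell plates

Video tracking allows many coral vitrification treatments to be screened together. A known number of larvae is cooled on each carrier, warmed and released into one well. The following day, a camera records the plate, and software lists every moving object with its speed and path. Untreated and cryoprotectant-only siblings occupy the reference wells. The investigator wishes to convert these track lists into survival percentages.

Measure the volumes of the tracked bodies against untreated siblings before equating tracks with survivors. Larvae can apparently fracture during vitrification and warming, leaving pieces with normal outlines and normal swimming. Each piece passes a motion filter, so even flawless tracking could double or triple apparent recovery.

First restrict the 24-hour count to directional swimmers shaped like the controls. Next take calibrated still images of about 100 per group, chosen without regard to size, in shallow wells with a flat meniscus. From each fitted ellipse, take half the major axis as b and half the minor as c, giving V = (4/3)πb²c. Overlay the volume distributions, using the cryoprotectant-only group to identify chemical shrinkage.

A marked further shift toward small bodies points to fragmentation. This holds even when tracks number fewer than the larvae loaded, since mortality can offset splitting. Present tracks per 100 larvae loaded as swimmer yield in that case, with the ratio of treated to control median volume. Few species have been examined, so repeat the comparison for each one screened.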